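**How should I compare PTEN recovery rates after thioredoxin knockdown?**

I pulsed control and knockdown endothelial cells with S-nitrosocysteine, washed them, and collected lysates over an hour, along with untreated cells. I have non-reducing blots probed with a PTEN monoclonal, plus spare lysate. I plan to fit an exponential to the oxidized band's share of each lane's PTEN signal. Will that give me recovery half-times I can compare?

**Best answer:** Change what you fit. S-nitrosocysteine can leave oxidized PTEN poorly detectable, so your fraction may show recovery while much remains oxidized. Normalize the reduced band to total-protein stain (R), then fit **100 × (1 − R_time/R_untreated)** for each group.

Also split spare lysates into vehicle, 20 mM DTT, and 20 mM ascorbate (30 minutes, 25°C, dark). Restoration by DTT shows reversible oxidation. Failure of ascorbate, verified on a known S-nitrosothiol, points to a disulfide. Evidence is limited to one monoclonal, so check whether your summed bands fall below the DTT signal.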